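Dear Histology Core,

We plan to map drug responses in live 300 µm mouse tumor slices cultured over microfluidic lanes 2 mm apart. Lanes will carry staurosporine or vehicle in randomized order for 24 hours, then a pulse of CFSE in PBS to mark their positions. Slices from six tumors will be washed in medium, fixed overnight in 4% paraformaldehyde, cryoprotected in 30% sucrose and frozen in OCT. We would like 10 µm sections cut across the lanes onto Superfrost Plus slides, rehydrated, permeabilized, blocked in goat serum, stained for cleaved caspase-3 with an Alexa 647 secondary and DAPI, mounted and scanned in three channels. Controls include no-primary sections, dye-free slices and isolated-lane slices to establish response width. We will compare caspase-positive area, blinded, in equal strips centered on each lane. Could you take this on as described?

Thank you for the detailed description. Our first question was whether the lane marks would outlast processing, since a freely soluble dye would leave a 10 µm section within minutes of rehydration. CFSE, however, couples covalently to cellular proteins, which fixation then holds in place, so it should survive sucrose, detergent and washing. Delivering it in PBS also avoids consuming the reactive ester on amines in the medium. Its fluorescence requires esterase activity, so staurosporine lanes may be dimmer, but surviving and early apoptotic cells should still label, and the known spacing locates a faint lane from its neighbors.

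We next compared drug spread with lane separation. A small molecule in water can diffuse several millimeters in a day, but staurosporine is lipophilic and binds cellular material. Assuming this slows it a few hundredfold, a rough estimate of its spread is half a millimeter, against 2 mm between lanes. That figure is uncertain, but your isolated-lane slices measure the response width directly and would reveal any reach into neighboring vehicle strips.

Oxygen typically penetrates roughly 100 to 200 µm into tissue, so some background death at depth is possible in a 300 µm slice. It should affect randomized drug and vehicle lanes alike, and sections cut across the lanes will display any depth gradient. Overnight fixation is ample for this thickness. Finally, DAPI, fluorescein and Alexa 647 are well separated, with your measurement in the channel least troubled by autofluorescence. The dye-free and no-primary controls cover tissue fluorescence and nonspecific secondary binding.

We are fairly confident that the risks of losing lane positions or misassigning responses are low and adequately covered by your controls. We can take this on as described, so please go ahead as planned.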